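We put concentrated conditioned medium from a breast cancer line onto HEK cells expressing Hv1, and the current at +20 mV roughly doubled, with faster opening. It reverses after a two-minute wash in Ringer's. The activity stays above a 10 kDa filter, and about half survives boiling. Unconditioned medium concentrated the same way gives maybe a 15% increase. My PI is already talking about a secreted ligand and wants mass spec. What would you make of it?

My first bet is that protein in the concentrate is mopping up trace zinc. Ringer's without a chelator can contain enough to inhibit Hv1, and removing it gives larger, faster currents that reverse on washing. Metal binding can also stay above 10 kDa and partly survive boiling. The unconditioned control doesn't exclude this, because cells add protein of their own. A ligand remains possible, but I'd run these checks first.

1. Test metal removal. On the same cell, compare Ringer's, concentrate, 1 mM EGTA and both together, matching pH and free calcium. Losing the effect in EGTA is inconclusive, because in HEK cells chelator alone can shift activation so far negative that a real ligand adds nothing. So also try the H140A mutant, which binds zinc poorly, without chelator. An undiminished response argues against scavenging. Include a voltage near threshold, and compare albumin at equal total protein, remembering that it can also activate Hv1 directly.

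2. Rule out pH. A few tenths of a unit can double the current, and leftover bicarbonate turns alkaline in air. A shifted tail reversal potential gives this away. Exchange both concentrates into strongly buffered recording solution and check pH just before use.

3. Look for a lipid carried on protein. Arachidonic acid and other unsaturated fatty acids enhance Hv1. Loss of activity after charcoal stripping, with recovery in an organic extract, would point you towards lipidomics.

Also confirm that the extra current is absent in untransfected cells and blocked by zinc, added in excess of what the protein and any chelator can bind.

If activity persists on H140A or with EGTA at matched pH, your PI has a good case. Collect serum-free medium, test proteinase K sensitivity (removing the enzyme before patching), and fractionate by size exclusion, assaying without bath chelator. Send active and neighbouring inactive fractions from three preparations for mass spec, since crude medium will return hundreds of candidates. Protease sensitivity alone won't settle it, as digestion can destroy a zinc scavenger too, so confirm candidates with a binding assay.

Freeze single-use aliquots of the active batch now, so that every test uses the same material.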